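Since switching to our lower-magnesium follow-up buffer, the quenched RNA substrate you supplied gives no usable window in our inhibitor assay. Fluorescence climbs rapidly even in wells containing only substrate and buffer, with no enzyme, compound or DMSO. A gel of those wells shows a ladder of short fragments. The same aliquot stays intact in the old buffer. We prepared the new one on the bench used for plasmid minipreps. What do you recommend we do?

Your new buffer is most likely contaminated with RNase A, which is abundant in miniprep resuspension solution. The ladder shows degradation, and stability in the old buffer shows that the substrate stock is sound. Lower magnesium alone would not cut the RNA.

Discard the buffer and any stocks opened on that bench. Remake it elsewhere with certified nuclease-free water and reagents, fresh plasticware, filter tips and pipettes never used for minipreps. Check the pH on a sample you then discard, since shared electrodes can carry RNase. Autoclaving or filtering will not reliably rescue the contaminated batch.

Before running a plate, incubate substrate alone in the old, suspect and remade buffers for an hour at assay temperature. Only the suspect buffer should give rising fluorescence. If the remade one does too, add each ingredient separately to the old buffer to find the source, or use purchased RNase-free stocks. A protein RNase inhibitor at about 0.5 to 1 U/µL offers backup protection, provided you supply the DTT it needs and confirm that your enzyme is unaffected.

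Once the baseline is flat, recheck the window with enzyme, both with and without your usual DMSO concentration, as lower magnesium may slow cleavage and DMSO tolerance may not carry over from the old buffer. If DMSO now inhibits, use less or try compound stocks in PEG 200, checking solubility and enzyme tolerance first. Replace any enzyme or substrate dilutions made in the suspect buffer, or they will bring the contamination back.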